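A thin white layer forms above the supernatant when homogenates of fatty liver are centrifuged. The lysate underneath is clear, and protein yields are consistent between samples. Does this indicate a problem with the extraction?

No, that is normal. The white layer is fat released from lipid droplets, and clear lysate with consistent yields suggests the extraction is working well. You only need to keep it out of the sample you collect.

1. Keep the tubes cold after spinning, because the fat is firmer and easier to avoid.

2. Pass a fine tip through the layer along the tube wall and draw off the clear lysate, leaving a little behind. Wipe the outside of the tip before dispensing.

3. If fat carries over, spin again at 12,000 to 16,000 g for 10 minutes at 4 °C and transfer to a fresh tube, since lipid can inflate BCA readings and distort lanes.

If you're studying lipid droplet proteins such as the perilipins, save the layer too, as some may remain in it. Otherwise, discard it and carry on.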